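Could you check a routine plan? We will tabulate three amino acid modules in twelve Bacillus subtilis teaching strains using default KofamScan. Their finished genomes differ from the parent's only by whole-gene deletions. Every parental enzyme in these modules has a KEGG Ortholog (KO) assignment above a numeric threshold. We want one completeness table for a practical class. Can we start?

A fixed cutoff makes me ask whether anything real lies beyond it, as when a peptide search permitting two uncut sites overlooks the longer products of a hurried digestion. In annotation, the casualties are divergent homologs, whose loss creates false gaps.

That requires divergence, and you have none. Each remaining enzyme is identical to one that passes, so it will earn the same score. There is nothing to recover by admitting weaker hits that agree on one KO. Nor do you need the removal of thresholdless profiles that MicrobeAnnotator's acceptance of any hit demands, because KofamScan already omits them. Go ahead, and read new gaps as deletions.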